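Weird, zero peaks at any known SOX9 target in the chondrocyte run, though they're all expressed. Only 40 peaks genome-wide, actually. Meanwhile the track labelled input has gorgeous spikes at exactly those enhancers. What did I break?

Probably nothing at the bench: your ChIP and input look swapped. Real input should be fairly flat, and calling peaks backwards leaves just a few junk ones.

- Check the sample sheet and peak-calling command first. In MACS, -t takes the ChIP and -c the input.
- If those are right, compare the FASTQ indexes with your library prep notes, since the tubes may have been switched.
- Rerun with the files reversed. Thousands of peaks with SOX motifs near the summits, including at COL2A1 and ACAN, would all but settle it.

If you instead get modest bumps at most active promoters without motif enrichment, suspect open chromatin bias and a failed IP. qPCR on leftover ChIP and input DNA will tell you before you repeat anything. Check the other samples from that batch for swaps too.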